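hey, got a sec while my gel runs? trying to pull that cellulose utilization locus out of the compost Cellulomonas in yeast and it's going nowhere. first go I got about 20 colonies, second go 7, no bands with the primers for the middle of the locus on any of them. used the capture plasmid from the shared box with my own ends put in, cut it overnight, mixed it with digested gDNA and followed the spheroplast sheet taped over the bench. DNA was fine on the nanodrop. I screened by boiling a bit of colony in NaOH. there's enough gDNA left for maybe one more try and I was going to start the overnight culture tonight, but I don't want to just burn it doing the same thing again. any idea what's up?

I'd hold off on using that gDNA. My best bet is that you just have too few colonies: hits are often only a few percent, so 27 negatives can happen even with a good design. But two quick checks come first.

Search the locus, hooks included, for the enzyme you used on the gDNA, since one internal site would sink it. While you're there, confirm that your hooks face the right way and the vector cuts between them. Check that the shared plasmid has its own yeast origin, too, because some TAR vectors rely on the insert for one, and Cellulomonas DNA is unlikely to oblige.

Then test the screen. NaOH boils plus roughly 74% GC can easily give false negatives. Run your primers on a nanogram of gDNA, alone and spiked into a lysate, with GC buffer or 5% DMSO and a product under 500 bp. If gDNA alone fails, fix the PCR. If only the spiked one fails, dilute the lysate tenfold or do a Zymolyase prep. Then rescreen all 27, because you might already have it.

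Do start the culture tonight, but use it for a practice run with 10 ng of uncut vector, without 5-FOA. You want hundreds of colonies or more. If you get dozens, make fresh PEG and time the Zymolyase by comparing OD600 in sorbitol and 2% SDS, stopping at a three- to fivefold difference. Keep the top agar around 50 °C.

If those all look fine and your ends are 50 bp hooks between the ADH1 promoter and URA3, they may just recombine poorly. I can't be sure of that for Cellulomonas, but I'd rebuild before the last try. That slot only takes about 130 bp, so put 1 kb arms on either side of the whole cassette, making sure your gDNA enzyme spares them. Cut in a short linker between promoter and URA3, and 5-FOA will still kill reclosed vector.

The Nanodrop can't see shearing and counts RNA, so Qubit the gDNA and run a little on a 0.5% gel. Undigested, it should sit at or above uncut lambda with little smear. Once everything passes, use 1 to 2 µg with 0.5 µg of gel-purified cut vector (2 to 4 µg with 0.1 to 0.2 µg for the long-arm version), plus a vector-only plate.

Start a Cellulomonas culture for more DNA as well. If capture fails again, assemble overlapping 5 kb PCR pieces in yeast, which takes hardly any template.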